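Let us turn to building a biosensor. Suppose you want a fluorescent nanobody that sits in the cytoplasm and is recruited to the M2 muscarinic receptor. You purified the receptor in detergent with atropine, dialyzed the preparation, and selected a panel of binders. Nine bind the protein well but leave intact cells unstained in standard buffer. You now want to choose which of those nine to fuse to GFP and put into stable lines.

Your sensor needs a cytoplasmic epitope, and you have not shown one. Some of those clones may bind outside, but only with a drug in the pocket, even though you dialyzed before selecting. You could spend months on sensors that cannot reach their epitopes. So first restain intact cells with vehicle, atropine itself, an agonist, and two different antagonists, keeping each ligand saturating through washes and readout. Any clone that now stains specifically binds outside. Test the remainder on permeabilized cells, and build your sensors from those that stain there.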